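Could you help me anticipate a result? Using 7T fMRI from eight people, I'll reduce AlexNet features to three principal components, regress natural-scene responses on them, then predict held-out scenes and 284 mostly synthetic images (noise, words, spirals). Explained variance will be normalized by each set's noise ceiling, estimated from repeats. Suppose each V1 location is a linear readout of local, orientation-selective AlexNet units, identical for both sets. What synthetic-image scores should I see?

Your assumption guarantees that one readout of the full AlexNet features would predict both sets up to the noise ceiling. The regression, however, sees only three components, so what matters is how much of each V1 readout lies within them.

Very little is likely to. A V1 location weights a small patch of the image at particular orientations and spatial frequencies, and covering those combinations across the visual field takes many dimensions. The leading three components of natural scenes will mostly describe broad properties, such as overall edge energy or coarse layout. With a few hundred components the loss might be tolerable, but with three it should dominate.

The loss also need not be equal across sets. In natural scenes, local contrast tends to covary with global image structure, so the components can earn some credit as proxies. Noise fields, small words and spirals change those relationships, and may vary mainly along the discarded directions. A word moving into a receptive field can change the response greatly while barely moving the three scores. Shared sensitivity to overall contrast could preserve some prediction, but noise-ceiling normalization will not restore the rest, because the missing signal is repeatable.

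You should therefore expect synthetic scores far below the ceiling, probably near zero to a small fraction of it and below already modest natural-scene scores. True out-of-sample R² could be negative, whereas squared correlation will stay nonnegative and hide errors of scale and offset. The exact gap depends on your layers and stimuli, and it would not show that V1 encodes the two sets differently.

I would use ridge regression on the full early-layer features, or increase the component count until performance plateaus. First simulate voxels from known local readouts and pass them through your pipeline, which will show how much apparent generalization failure the compression alone creates.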